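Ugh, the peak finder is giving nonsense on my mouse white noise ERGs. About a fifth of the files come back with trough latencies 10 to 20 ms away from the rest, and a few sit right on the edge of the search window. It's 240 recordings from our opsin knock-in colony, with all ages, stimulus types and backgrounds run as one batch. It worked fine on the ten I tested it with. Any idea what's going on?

Most likely those files have little or no response, so the finder is picking the lowest point in the noise. Hits on the window edge usually mean there's no real trough inside it. Your batch probably includes weak conditions that the ten test files missed, such as cone stimuli on dim backgrounds, rod stimuli on bright ones, or the oldest mice.

Another good candidate is that one window doesn't fit everything. Rod responses and dim backgrounds give later troughs, so a 10 to 20 ms shift could be real, or the finder could be jumping to a second trough.

If your knock-in is human L-opsin, rod-isolating kernels at about 2.5 to 10 cd/m² can also resemble inverted cone responses, so the finder takes the flipped peak for the trough. This varies between labs, so check yours against the negated L-opsin kernel at the same background.

To tell which, sort the outliers by stimulus, background and age, then plot about twenty kernels with the window and chosen trough marked. Flat traces need a signal criterion, clear troughs outside the window need a window for that condition, and double troughs need a rule such as taking the last prominent minimum before the main positive peak.

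For the rerun, classify polarity first and report inverted conditions separately from the rod amplitude and latency curves. For the rest, set windows from each condition's grand average, reject edge hits, and require a trough about three to four times the standard deviation of the kernel at negative lags. Report failures as having no measurable latency, but keep them in the amplitude analysis, measured at the group's trough time, so you don't bias against weak responders.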